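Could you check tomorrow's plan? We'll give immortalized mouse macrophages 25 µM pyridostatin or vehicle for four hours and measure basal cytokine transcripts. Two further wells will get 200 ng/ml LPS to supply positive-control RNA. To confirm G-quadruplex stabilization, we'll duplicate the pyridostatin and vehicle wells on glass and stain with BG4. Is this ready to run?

Whenever a confirmatory stain copies a functional assay, I look at what else it inherits. A second stimulus can change the turnover of a temporary structure, so that a drug's effect is no longer visible at fixation. LPS can do this to pyridostatin when added first or simultaneously: the BG4 rise goes missing, although co-treatment still lowers cytokines. The mechanism is uncertain.

For that to happen, the same cells must meet both agents. Your LPS goes only into separate control wells, so the coverslips already compare ligand with vehicle in resting cells.

Go ahead as written. Quantify BG4 per nucleus in three independent experiments, and take treated means consistently above vehicle as support for stabilization.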